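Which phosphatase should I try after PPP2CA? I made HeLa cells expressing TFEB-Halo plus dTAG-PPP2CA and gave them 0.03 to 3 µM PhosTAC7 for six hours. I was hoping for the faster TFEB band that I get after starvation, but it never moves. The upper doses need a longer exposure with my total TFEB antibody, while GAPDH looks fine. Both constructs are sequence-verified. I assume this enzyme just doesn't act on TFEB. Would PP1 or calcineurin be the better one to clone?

Keep PPP2CA for now, because the likelier problem is your tag and ligand system. Those longer exposures suggest that you are losing TFEB-Halo. PhosTAC7 and HDPIC, both chloroalkanes, can reduce this fusion in a dose-dependent way with no detectable dephosphorylation. A different enzyme on the same bridge could leave you with the same loss. The cause is unsettled, and PhosTAC7 reportedly works with other substrates when recruiting the PP2A scaffold, so check your own pairing as follows.

1. Alongside your current cells, make TFEB-Halo lines with catalytically dead dTAG-PPP2CA H118Q and with the bare dTAG. Tune transduction for comparable expression, as H118Q can come out low.

2. Repeat the titration in each, including vehicle. Plot the full TFEB smear over GAPDH to see how much protein remains, and phospho-TFEB over total TFEB to see how phosphorylated it is. Phospho-signal over GAPDH would count lost protein as success. A lambda-treated sample marks the dephosphorylated position, roughly 20 kDa lower.

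3. Count a downshift or reduced phospho-to-total ratio as real only if omitting either compound or catalytic activity abolishes it. A band that weakens in every line is being depleted by the compound.

4. If it weakens without dephosphorylation, rebuild with bromoTAG and dTAG and use BDPIC, which binds non-covalently. This is the change most likely to rescue your experiment, since PPP2CA recruited this way can shift overexpressed TFEB in 15 to 30 minutes. Either protein can carry either tag. Start with two hours at 100 nM and keep the same controls. Micromolar doses need not produce a hook effect.

5. Verify the complex by co-IP, and block it with a non-degrading ligand for either tag at 10- to 100-fold excess. After BDPIC washout, the band should climb back within about one to four hours.

6. Move to endogenous expression, where the shift may be more modest. Test localisation and target genes individually, since strong nuclear entry can come with very little induction.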